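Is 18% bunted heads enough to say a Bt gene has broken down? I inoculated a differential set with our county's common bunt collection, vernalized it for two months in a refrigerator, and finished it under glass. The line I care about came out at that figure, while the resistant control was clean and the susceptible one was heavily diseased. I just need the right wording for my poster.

Write "failed indoors, unconfirmed in the field." Long, steady chilling followed by greenhouse growth can lift a field-resistant line past the usual 10% limit while both controls look normal. Which genes do this is poorly known, so check yours outside.

Sow seed carrying the same spores in replicated autumn plots for two seasons, and calculate 100 × bunted heads / total heads. Declare breakdown only if that repeatedly exceeds 10%. If it stays at or below 10%, with the susceptible control reaching at least 50%, keep the gene and note its possible environmental sensitivity.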